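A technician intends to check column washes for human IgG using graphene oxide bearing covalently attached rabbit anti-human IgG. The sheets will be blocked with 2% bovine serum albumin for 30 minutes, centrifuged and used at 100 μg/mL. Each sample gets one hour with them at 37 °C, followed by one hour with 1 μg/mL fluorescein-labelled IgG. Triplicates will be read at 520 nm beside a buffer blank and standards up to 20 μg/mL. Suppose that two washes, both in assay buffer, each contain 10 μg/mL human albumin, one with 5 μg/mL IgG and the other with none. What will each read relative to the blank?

I start with what the 520 nm signal responds to, which is fluorescein that has escaped quenching by graphene oxide. Taking the tracer to be human IgG, as this format requires, it binds vacant antibody sites and is held near the sheets, where it dims. The blank has the most vacant sites and so should be darkest. Unlabelled IgG added first occupies sites and leaves more tracer free and bright. At 5 μg/mL it is in fivefold excess over tracer, has an hour's head start, and lies within the standards.

Could albumin give the same rise with no IgG present? Bare graphene oxide adsorbs proteins readily, so albumin might cover patches that would otherwise capture and quench tracer. But these sheets have already seen 20 mg/mL bovine albumin, two thousand times the concentration in the washes. For another 10 μg/mL to matter, substantial bare surface would have to survive that blocking, which I think unlikely. Anti-human IgG should not appreciably recognise albumin either.

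I also wonder whether albumin could alter the dye's signal directly. It is only about 0.15 μM, too dilute for its weak fluorescein binding to matter, and it contributes essentially no emission at 520 nm. Both washes are in assay buffer, so fluorescein's pH sensitivity should not separate them from the blank.

I expect the wash containing IgG to read above the blank, close to the 5 μg/mL standard, and the albumin-only wash to read essentially the same as the blank.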